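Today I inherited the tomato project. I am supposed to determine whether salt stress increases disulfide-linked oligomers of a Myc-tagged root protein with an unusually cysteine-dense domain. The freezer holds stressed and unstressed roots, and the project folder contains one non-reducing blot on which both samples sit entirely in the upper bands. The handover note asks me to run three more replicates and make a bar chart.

More replicates would only repeat that ceiling, since singly and multiply tethered subunits all count as oligomer. I need partial reduction, which should detach the singly tethered ones first. I will extract with N-ethylmaleimide and give both samples 0, 1, 4, 10 and 30% β-mercaptoethanol under identical conditions. Those doses are guesses, but I cannot assume our usual 4% finishes the job. Where unstressed roots show both forms, I will fix the dose and replicate, plotting oligomer over total signal. My chart will then show resistance to reduction, a proxy for crosslinking.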